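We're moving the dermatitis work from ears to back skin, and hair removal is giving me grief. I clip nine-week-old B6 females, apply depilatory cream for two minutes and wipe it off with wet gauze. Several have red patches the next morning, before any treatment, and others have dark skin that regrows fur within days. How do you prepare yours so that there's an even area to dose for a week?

I'd use seven-week-old mice, shorten the cream step and wait two days before dosing. The red patches are most likely cream irritation, while the dark skin is follicles in anagen, the growth phase.

B6 back skin is usually resting at seven to eight weeks, becoming less predictable with age. Clip first and check the colour, then randomise only evenly pink animals. Grey or black areas will regrow quickly and differ in thickness, so for your current mice, use those with enough pink skin at the same site.

Under isoflurane, clip closely with a cool blade and apply cream for 30 to 60 seconds, testing a corner at 30. Lift it off gently, rinse thoroughly with warm water and pat dry, keeping the mouse warm. Wet gauze alone tends to leave residue that keeps burning. After 48 hours, exclude any that are still red, mark the corners of your dosing area and take a baseline photograph.

Cream can itself trigger anagen, so some darkening may appear late in the week. If that or the redness persists, use a fine trimmer alone, since slight stubble is usually fine for liquids. Comparing both methods on two or three mice each for the full nine days will settle it before you commit a cohort.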